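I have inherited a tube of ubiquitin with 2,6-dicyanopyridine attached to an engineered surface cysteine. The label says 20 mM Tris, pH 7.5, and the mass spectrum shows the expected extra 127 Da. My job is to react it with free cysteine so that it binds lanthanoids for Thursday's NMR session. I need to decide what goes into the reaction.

A quick overnight setup with 10 mM cysteine would have me calling this protein finished with both nitriles probably still intact. Other cyanopyridines are a misleading guide, because this condensation needs salt and concentrated aminothiol together. My tube has no NaCl, and supplying only that would probably convert just one nitrile.

So I'll use 0.5 M cysteine plus 300 mM NaCl, with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, at pH 7.5. After 30 minutes at 25 °C, I'll look for another 208 Da before desalting.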